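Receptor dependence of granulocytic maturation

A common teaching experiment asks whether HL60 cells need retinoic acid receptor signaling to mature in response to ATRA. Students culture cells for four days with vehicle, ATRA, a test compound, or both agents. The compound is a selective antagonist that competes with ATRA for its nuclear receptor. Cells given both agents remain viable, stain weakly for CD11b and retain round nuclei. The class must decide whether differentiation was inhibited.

The natural first move is to compare CD11b staining with the ATRA control, and here that is sound. Staining becomes unreliable when a treatment may disturb delivery to the membrane. Continuous exposure to the prenylation inhibitor L-778,123, for example, suppresses both surface CD11b and lobulation in differentiating cells, making transcript measurements and a washout necessary. A selective receptor antagonist instead acts on the signal that starts the transcriptional program. Gate on live singlets, compare CD11b across independent cultures, and report a reproducible decrease as inhibited differentiation, with morphology as support.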